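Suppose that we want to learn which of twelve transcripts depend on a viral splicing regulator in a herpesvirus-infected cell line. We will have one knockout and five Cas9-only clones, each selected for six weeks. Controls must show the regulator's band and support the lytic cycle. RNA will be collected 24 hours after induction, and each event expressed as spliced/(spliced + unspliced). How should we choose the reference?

Differences in transcript abundance are the familiar concern, but using a fraction already allows for them.

Less obviously, all five candidates are products of a lengthy manipulation. If that manipulation does some of what the treatment does, the shared portion vanishes from the comparison. Thus a fungus engineered to turn a gene down in mouse lung seems to have a ready control in the brain, where the gene stays on. Yet it can fare poorly there too, probably through overexpression, making the lung defect look smaller.

Here, a control short of regulator would be partway to being a knockout. Only the most sensitive transcripts might differ, and we would dismiss the rest.

Selected controls can indeed fall far below parental expression while passing both of our entry tests, although how often and why are unknown. We therefore induce parental cells and all six clones together, and measure the regulator on one blot against a parental dilution series, with loading and induction markers. We choose controls near the parental level, and assay all twelve transcripts in parental cells as well.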